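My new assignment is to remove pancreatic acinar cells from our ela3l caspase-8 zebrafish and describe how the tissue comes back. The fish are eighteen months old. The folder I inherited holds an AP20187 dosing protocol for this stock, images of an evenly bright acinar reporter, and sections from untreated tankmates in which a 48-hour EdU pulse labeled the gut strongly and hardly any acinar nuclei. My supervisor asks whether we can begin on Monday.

The natural choice is to dose now with the existing protocol, and here that is right. I would postpone in larvae younger than about seven days, whose acinar tissue is expanding quickly and probably contains immature cells that turn on the transgene after washout. These fish are adults, and their sections show that developmental proliferation is over. Waiting would gain nothing. I will start on Monday, include vehicle-treated tankmates, and confirm cell loss once the debris has cleared before following the recovery.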